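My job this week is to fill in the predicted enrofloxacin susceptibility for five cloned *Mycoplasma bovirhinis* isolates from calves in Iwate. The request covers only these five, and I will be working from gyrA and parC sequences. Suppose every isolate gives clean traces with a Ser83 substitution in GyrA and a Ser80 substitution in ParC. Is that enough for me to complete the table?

When would these two genes leave me short? In Japanese isolates, that happens when GyrA is altered and ParC reads as wild type, because the Ser80 change often lies only in the divergent homolog parC′.

Here, ordinary ParC already has the substitution in all five. A change in either homolog counts, so no parC′ result could alter my call. The cultures are cloned, so the two changes belong to the same organism. I will enter all five as double mutants with predicted low enrofloxacin susceptibility and send off the table.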